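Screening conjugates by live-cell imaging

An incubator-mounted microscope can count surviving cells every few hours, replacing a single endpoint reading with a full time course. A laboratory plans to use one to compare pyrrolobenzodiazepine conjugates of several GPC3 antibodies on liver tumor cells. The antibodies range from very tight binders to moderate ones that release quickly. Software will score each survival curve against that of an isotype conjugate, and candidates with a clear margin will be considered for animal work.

Killing in a dish, however it is recorded, can miss the conjugate that best controls a tumor. A moderate, quickly releasing GPC3 binder with this payload can track the isotype in culture and still outlast tight binders in mice at low doses. The best bet is that untargeted payload kills the cultured cells before weak binding can contribute much. In animals, tight binders linger around vessels and leave the blood sooner, and the chief suspect is the target itself, holding and clearing them. Filming a monolayer captures neither behavior.

Before trusting the score, take one failing candidate that binds and internalizes into xenografts, alongside the top scorer and isotype. Equalize drug loading and molar dose. Use a fully active level and about a third of it, stepping down until the top scorer gives incomplete control, and allow six to seven weeks for regrowth.

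If the top scorer prevails, keep it. If the reject beats isotype and does at least as well, retire the cutoff and, as a first try, admit candidates on specific binding and uptake alone.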